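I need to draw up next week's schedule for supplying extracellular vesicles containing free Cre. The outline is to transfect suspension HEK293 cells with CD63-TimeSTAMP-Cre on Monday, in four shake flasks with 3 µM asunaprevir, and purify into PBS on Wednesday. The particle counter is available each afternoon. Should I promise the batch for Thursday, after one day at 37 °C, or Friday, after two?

Both dates assume that purification starts a clock, with a reaction I've held still during loading then running steadily towards completion. But waiting only helps if the reaction actually proceeds in the isolated material. Activity in living cells doesn't tell me that, and if the rate afterwards is negligible, no choice of delay will do.

For this linker, the clock doesn't start. Vesicles made with asunaprevir have barely detectable free Cre, and even 72 hours at 22 or 37 °C brings no gain. I could blame trapped drug, but untreated vesicles don't cleave further either, so I must leave the cause open. On either day I'd be handing over anchored Cre under the wrong label.

The decision that counts is Monday's. Three flasks will get no asunaprevir, and the fourth will get 3 µM as an uncleaved reference. Leaving it out still permits loading, as the linker seems slow enough for some fusion to reach the vesicles intact. On Wednesday, at about 48 hours, I'll purify, count and freeze. On Thursday I'll blot equal particle numbers and judge the batch by its 38 kDa free Cre band. I'll promise frozen aliquots for Friday, subject to that blot, and reserve the following week for fresh production if the band is weak.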